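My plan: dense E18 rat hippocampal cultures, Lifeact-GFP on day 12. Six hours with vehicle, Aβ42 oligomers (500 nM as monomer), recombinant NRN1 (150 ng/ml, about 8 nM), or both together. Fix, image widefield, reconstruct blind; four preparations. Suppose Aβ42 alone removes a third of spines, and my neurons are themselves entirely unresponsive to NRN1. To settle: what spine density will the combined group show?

Let's set vehicle at 100 and Aβ42 alone at about 67. Since the neurons cannot respond to NRN1, we need some indirect route to lift the combined group.

One is that NRN1 captures Aβ in the medium. We have about sixty Aβ monomers per NRN1 molecule, which looks decisive, but the toxic species are assemblies. If they averaged 12 to 50 subunits, we would have roughly 10 to 40 nM particles, so the numbers alone don't exclude neutralisation. However, NRN1 would have to bind with nanomolar affinity, pick out the toxic particles and disable enough of them to bring down the response. Nothing given suggests that it does.

The other route is through glia, which dense cultures contain. They would have to sense NRN1 and then clear Aβ or protect spines within six hours. That is possible, but again requires an activity we have no evidence for here.

So we should expect the combined group to show about two thirds of vehicle spine density, matching Aβ42 alone, with NRN1 alone matching vehicle. If rescue did appear, we would first test direct binding by passing the oligomers over immobilised NRN1 and checking whether they lose toxicity compared with control beads.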